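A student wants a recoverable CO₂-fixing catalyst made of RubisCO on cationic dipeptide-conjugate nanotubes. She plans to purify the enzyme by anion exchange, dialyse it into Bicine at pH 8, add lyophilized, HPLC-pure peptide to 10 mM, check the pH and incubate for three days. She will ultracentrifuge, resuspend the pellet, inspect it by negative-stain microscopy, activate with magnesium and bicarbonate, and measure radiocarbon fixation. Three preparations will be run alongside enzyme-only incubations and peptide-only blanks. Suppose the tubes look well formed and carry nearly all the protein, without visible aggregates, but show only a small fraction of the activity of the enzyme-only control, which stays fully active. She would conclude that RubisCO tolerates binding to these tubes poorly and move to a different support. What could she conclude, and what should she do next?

I first want to account for the enzyme. Nearly all the protein is on the tubes, so loss to the supernatant cannot explain the missing activity. The enzyme-only control survives three days, which argues against ageing or proteolysis, and the pH check covers acid carried in with the peptide. Magnesium and bicarbonate should reverse any decarbamylation during dialysis. Microscopy makes gross aggregation unlikely, although it cannot show whether active sites are intact.

What does the enzyme meet before it reaches a tube, though? She adds the peptide as a powder, so RubisCO is present throughout assembly, initially facing up to 10 mM of unassembled cationic amphiphile. That material could act like a detergent, entering hydrophobic patches and loosening the subunit contacts where the active sites lie. The powder probably brings trifluoroacetate too, although pelleting should leave most of that behind. Enzyme damaged at this stage could still coat handsome tubes. Neither control separates this from harm caused by binding, because one lacks peptide and the other lacks enzyme.

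The substrate might also go astray. Ribulose bisphosphate is strongly anionic and could adsorb to cationic tubes, starving healthy enzyme. That depends on how much peptide enters the assay, and dilution into excess substrate would lessen it, so I rank it second. The fixed radiocarbon should still be counted if she processes the whole acidified reaction.

She could conclude that this co-assembly procedure gives low activity, but I am fairly confident that blaming binding would risk discarding a usable support. I would keep the tubes and make one change: assemble them without enzyme, pellet and resuspend them in fresh buffer to remove most free peptide, and then add RubisCO for a short binding period. As one precaution, I would confirm that extra ribulose bisphosphate does not raise the rate. Restored activity per bound enzyme would implicate the original assembly conditions, whereas persistently low activity at similar loading and saturating substrate would justify trying another support.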